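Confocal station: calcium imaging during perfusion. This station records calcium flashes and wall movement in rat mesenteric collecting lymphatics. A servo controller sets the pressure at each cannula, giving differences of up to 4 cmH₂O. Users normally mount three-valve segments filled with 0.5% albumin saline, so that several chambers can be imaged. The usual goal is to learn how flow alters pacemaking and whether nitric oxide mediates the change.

1. Prefer two-valve segments when one chamber suffices. Longer ones, however healthy, rarely slow at these gradients, probably for lack of shear.
2. For longer segments, load the lines, cannulas and lumen with perfusate containing 1 mM L-arginine. This precursor of nitric oxide makes most respond. Label those recordings as enhanced.
3. Reserve separate, arginine-free two-valve vessels for flow tests before and after L-NAME (100 µM, bath, 20–30 minutes). Arginine often overcomes this blocker, making persistent inhibition uninterpretable.
4. Trial each preparation here first, because supporting data are sparse and cannula resistance varies.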